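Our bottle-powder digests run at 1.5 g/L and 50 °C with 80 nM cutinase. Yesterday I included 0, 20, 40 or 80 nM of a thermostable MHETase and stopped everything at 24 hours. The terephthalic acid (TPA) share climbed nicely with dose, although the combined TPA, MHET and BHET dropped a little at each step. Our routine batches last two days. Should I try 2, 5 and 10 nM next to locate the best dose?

Extend the incubation before shrinking the dose. Going lower assumes that you overshot an optimum, but at 24 hours the best dose for conversion may be zero. Even a little free MHETase can impede the cutinase from the start, while clearing MHET helps only after enough would have built up to inhibit it.

Keep 80 nM cutinase and use about 0, 13, 27, 40 and 80 nM MHETase. Withdraw aliquots every 12 hours through 48, continuing if the gaps are still closing.

For your loading, fractional conversion is the summed product concentration in mM × 0.1922 ÷ 1.5. Divide each result by the cutinase-only result for that hour. The shortfall below one measures the penalty, and the time it passes one marks the crossover. A rising TPA share cannot tell you either.

You may see a middle dose pull ahead only at the final sample. Base your two-day recipe on that sample, and repeat the series to confirm it. Other groups' experience is inconsistent, so let these curves establish whether your pair crosses over.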